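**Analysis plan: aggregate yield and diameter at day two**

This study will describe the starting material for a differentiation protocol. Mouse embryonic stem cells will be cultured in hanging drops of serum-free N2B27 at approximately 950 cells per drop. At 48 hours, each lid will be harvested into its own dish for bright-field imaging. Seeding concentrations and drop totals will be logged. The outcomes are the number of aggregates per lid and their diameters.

We will anticipate multiple, unequally sized aggregates per drop. Assuming one, as is appropriate for serum/LIF drops or N2B27 in round-bottomed wells, would understate yield and overstate size and uniformity.

As prior evidence is scant, we will photograph ten drops before harvesting. Predicted yield will equal drop total × mean aggregates per drop × recovery fraction. These photographs will also set a debris limit that retains small aggregates. We will report per-drop counts and full diameter distributions, and investigate any harvest far below prediction for loss, fusion or excessive exclusion.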